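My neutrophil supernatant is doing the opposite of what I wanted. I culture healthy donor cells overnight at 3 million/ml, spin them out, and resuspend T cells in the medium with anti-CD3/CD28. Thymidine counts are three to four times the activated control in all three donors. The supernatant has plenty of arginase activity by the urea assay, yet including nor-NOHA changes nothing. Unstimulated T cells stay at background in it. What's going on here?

Most likely you're harvesting too early. Neutrophils release a small, unidentified stimulator of activated T cells within minutes, while their arginase needs two to three days to deplete arginine. Overnight medium therefore boosts proliferation, with nothing for nor-NOHA to reverse. Urea assays use manganese and alkaline pH, overstating activity in culture.

1. Harvest at 24, 48 and 72 hours to find your own crossover, with and without 1 mM nor-NOHA from the start. Use 150 micromolar arginine and dialysed serum, since RPMI is rich in arginine, and measure what remains. Expect late medium to suppress, and rescue to overshoot control.
2. Confirm the boost with CFSE and cell counts on days three to five, since thymidine can mislead if controls have peaked or conditioning removed cold thymidine. Include medium incubated without cells, and compare complete serum, as the factor may replace a nutrient lost in dialysis.
3. If it's the same factor, it should survive 75°C and pass a 3 kDa filter.

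For dependable suppression, try neutrophil sonicate or recombinant arginase 1, with and without nor-NOHA.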